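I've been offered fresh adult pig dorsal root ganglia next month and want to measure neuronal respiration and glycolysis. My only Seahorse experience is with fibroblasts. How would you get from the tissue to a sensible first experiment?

Make the first run a cell density pilot, ideally after practicing on rodent ganglia.

Transport in cold Hibernate-A, desheath, mince, and digest in roughly 2 mg/mL each of collagenase and dispase at 37°C for 1 to 2 hours. Triturate gently and remove myelin through 15% BSA. Seed 1,000, 2,500 and 5,000 neurons per polylysine/laminin-coated XF96 well in Neurobasal-A/B27. They detach much more easily than fibroblasts, so leave them undisturbed overnight.

Assay the next day to limit glial growth, using XF DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Inject oligomycin (1.5 µM), FCCP (0.5 to 2 µM across wells), rotenone/antimycin (0.5 µM each), then 2-deoxyglucose (50 mM) to confirm glycolytic acidification. Normalize to stained neuron counts.

Though outnumbered, the large neurons can dominate both readouts in overnight rat cultures, so you may not need to purify. To check in pig, wash the neurons out of a few uncoated wells shortly after plating and assay alongside unwashed ones. Little remaining signal, with staining showing the glia stayed, supports using the mixed culture.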